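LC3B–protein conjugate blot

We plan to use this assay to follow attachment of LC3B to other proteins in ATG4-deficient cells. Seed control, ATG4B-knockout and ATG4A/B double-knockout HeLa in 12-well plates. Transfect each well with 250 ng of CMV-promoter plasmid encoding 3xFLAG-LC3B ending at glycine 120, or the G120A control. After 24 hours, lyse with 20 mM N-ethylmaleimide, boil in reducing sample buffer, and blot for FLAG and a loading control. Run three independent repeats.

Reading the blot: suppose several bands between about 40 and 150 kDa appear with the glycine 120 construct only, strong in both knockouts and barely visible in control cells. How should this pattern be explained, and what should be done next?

Your construct ends at glycine 120, so it bypasses ATG4 priming and can enter the ATG7–ATG3 pathway in every line. Tagged LC3B runs at roughly 18–20 kDa, so lipidation cannot explain these bands. Thioesters with ATG3 or ATG7 could fall in this range, but boiling with a vast excess of reducing thiol should cleave them within minutes.

Overexpression could drive attachment to unusual targets, since CMV expression might give roughly ten or more times the endogenous level. However, control cells receive the same load and barely accumulate conjugates, suggesting that removal keeps pace. Expression alone would need to be many times higher in both knockouts to explain the contrast, which the free FLAG-LC3B band would reveal. It limits claims about endogenous abundance and targets, but the comparison holds.

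The likeliest explanation is that LC3B attaches covalently to proteins through glycine 120, and ATG4, principally ATG4B, normally removes it. Next, rescue with wild-type versus catalytically inactive C74S ATG4B, and treat isolated conjugates with recombinant ATG4B after washing out the N-ethylmaleimide, which would inactivate it. Only active enzyme should collapse the bands. Then identify the targets by denaturing FLAG pulldown and mass spectrometry, using G120A as background.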